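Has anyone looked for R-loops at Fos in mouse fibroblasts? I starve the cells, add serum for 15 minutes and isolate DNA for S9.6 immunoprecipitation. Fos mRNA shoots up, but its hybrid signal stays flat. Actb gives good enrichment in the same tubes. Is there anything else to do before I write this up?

Crosslink the cells in the dish during the serum pulse, using a line expressing tagged RNase H1. Then sonicate, immunoprecipitate the tag and quantify Fos by qPCR (R-ChIP). Hybrids at suddenly activated genes can escape S9.6 detection, probably by coming apart during DNA isolation, and Actb cannot control for that loss. Formaldehyde preserves the enzyme's position beforehand. Require enrichment over starved cells, serum-treated empty-vector cells and intergenic DNA. This indirect readout rests on limited yeast evidence, so compare both assays in your fibroblasts.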